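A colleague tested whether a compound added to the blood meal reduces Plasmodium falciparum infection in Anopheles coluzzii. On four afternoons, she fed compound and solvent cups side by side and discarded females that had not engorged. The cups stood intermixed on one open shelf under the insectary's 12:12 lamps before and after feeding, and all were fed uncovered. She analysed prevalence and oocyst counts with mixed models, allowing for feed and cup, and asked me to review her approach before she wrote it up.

Her comparison is sound, and she can proceed as planned.

I first considered whether one arm had spent more time in the dark. Keeping these mosquitoes dark from a few hours before the meal until the following morning raises infection, even among females that feed at the same hour and take similar amounts of blood. That becomes a bias when, for example, controls sit in a cupboard while treated cups stand under lamps. Discarding unfed females would not repair such a design.

Here the cups were intermixed on one shelf and all fed uncovered, so both arms received the same light throughout. Their infection levels may be lower than they would have been in darkness, but that applies to both arms and cannot create a difference between them. She needs neither a lighting term nor a repeat in boxes.

She should keep her binomial model for prevalence and her negative binomial model for counts, calculate efficacy as 100 × (1 − treated/control) for each, and report control prevalence and intensity alongside it as usual.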